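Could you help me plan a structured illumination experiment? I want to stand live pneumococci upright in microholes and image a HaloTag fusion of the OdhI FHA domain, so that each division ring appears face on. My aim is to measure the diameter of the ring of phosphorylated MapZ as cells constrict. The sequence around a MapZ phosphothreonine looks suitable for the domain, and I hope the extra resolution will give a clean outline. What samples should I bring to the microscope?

Bring phosphosite mutants, because sharper images do not change what recruits the probe. In pneumococcus, localization of this domain depends on DivIVA phosphorylation, so you risk measuring a DivIVA-dependent ring and calling it MapZ.

A suitable sequence offers little protection. Residues outside DivIVA's motif contribute to recruitment, and even MacP carrying that motif attracts no detectable sensor despite being phosphorylated. DivIVA with the exchanged motif keeps recruiting, only more weakly.

First, make separate strains in which the phosphoacceptor threonines of MapZ, DivIVA and any other candidate are changed to alanine. Second, use an anti-phosphothreonine blot to confirm that each strain retains phosphorylation of the unedited substrates. Third, label and image them beside wild type with the same dye concentration and acquisition settings. Compare ring intensity above cytoplasmic background in the raw images, since reconstruction can distort brightness.

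Expect the ring to persist without the MapZ sites and to disappear largely or entirely without the DivIVA site. On that result, report your diameters as those of the ring that depends on DivIVA phosphorylation, and pursue phosphorylated MapZ with a different probe.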